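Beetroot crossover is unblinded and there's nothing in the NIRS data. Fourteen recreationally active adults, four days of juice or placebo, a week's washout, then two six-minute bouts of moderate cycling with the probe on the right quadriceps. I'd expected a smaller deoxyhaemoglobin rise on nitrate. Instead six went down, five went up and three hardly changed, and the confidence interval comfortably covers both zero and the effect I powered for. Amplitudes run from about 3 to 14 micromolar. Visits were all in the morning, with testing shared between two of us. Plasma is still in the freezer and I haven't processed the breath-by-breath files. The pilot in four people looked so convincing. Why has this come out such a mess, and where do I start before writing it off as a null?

Most likely, measurement variability is swamping a small effect. An interval covering both zero and your target makes this inconclusive, and a four-person pilot easily exaggerates the effect you power for.

Your 3 to 14 micromolar spread probably reflects fat thickness over the muscle as much as physiology. A crossover only controls for that if the probe returns to the same spot, which is harder with two operators.

Start by comparing the two bouts within each visit. If they agree but visits don't, suspect placement or day-to-day variation, and check whether the largest differences coincide with operator changes or treatment order. If the bouts disagree, check baselines and slippage, allowing for some priming. Normalise to an occlusion range if you recorded one. Otherwise, analyse log nitrate-to-placebo ratios and time constants, which depend less on signal size, and label these exploratory.

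Next, assay plasma nitrate and nitrite, promptly after thawing. No nitrate rise suggests a compliance or juice problem, while nitrate without nitrite suggests mouthwash or antibiotics. Then process the breath data. If nitrite rose but oxygen uptake didn't fall, there may have been little effect to find, which is common and worth reporting with its interval.

Next time, keep one operator per participant, mark and photograph the site, measure fat thickness and finish with a cuff calibration.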